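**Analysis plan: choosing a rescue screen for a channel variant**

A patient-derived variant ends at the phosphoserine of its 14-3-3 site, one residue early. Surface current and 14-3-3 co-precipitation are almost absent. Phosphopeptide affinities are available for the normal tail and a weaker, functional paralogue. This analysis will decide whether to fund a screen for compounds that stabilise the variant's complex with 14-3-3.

The decision will depend on how much occupancy tighter binding could recover. We will calculate occupancy as f × P/(Kd + P), with f the phosphorylated fraction and P the available 14-3-3 concentration, assumed in excess. Treating the cellular defect as pure affinity loss would overstate the benefit, because this truncation can also impair phosphorylation.

1. We will provisionally assign the variant 3 to 25 times the normal Kd, which may leave it tighter than the paralogue. Support for this range is limited, so we will replace it by titrating 10 nM labelled synthetic phosphopeptide with 1 nM to 100 µM gamma, alongside both native tails.

2. We will quantify cellular f independently by phosphate-affinity electrophoresis, with phosphatase-treated and serine-to-alanine controls.

3. We will calculate the greatest possible fold gain at fixed f as (Kd + P)/P.

A large gain with substantial f will favour the screen. A small gain with low f will redirect work towards phosphorylation, including whether stronger binding protects the phosphate from removal.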